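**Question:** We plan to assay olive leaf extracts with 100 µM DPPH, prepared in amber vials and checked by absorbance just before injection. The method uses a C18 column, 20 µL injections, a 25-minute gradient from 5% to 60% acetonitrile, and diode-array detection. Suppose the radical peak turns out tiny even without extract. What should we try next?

**Best answer:** Most people would blame a degraded stock, but your absorbance check would catch that.

Look instead at what a reactive compound goes through after that check. Conditions chosen for one purpose can attack it in other ways, so the expected form dwindles while a related one accumulates. Synthetic chemists meet this when hot thiolate, intended just to remove methyl groups from two sulfurs, also ejects a sulfur and closes a ring.

Your equivalent of that hot flask is the chromatography, which turns DPPH into reduced DPPH-H. Good reagent will look dead, and a new bottle would look no better.

Water-rich gradients can consume the entire radical peak even at 1 mM, and shortening the run does little. So try a concentration series next: methanolic DPPH alone, 0.5 to 3 mM, under the same gradient. Plot radical area (517 nm) over DPPH-H area (330 nm) and find where it levels off, making sure the detector isn't saturated. Work above that point, provisionally at 2.5 mM, and increase the extract in proportion.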